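When you revive an inactive cathepsin B paralog by restoring its catalytic cysteine, the resulting activity can resist E-64. Demanding near-complete inhibition would then make you discard a real rescue.

Yeast-expressed, pepsin-processed Trichobilharzia regenti TrCB1.6 lacks endopeptidase activity because glycine replaces Cys29. With that cysteine restored, it cleaves Z-Phe-Arg-AMC and several proteins, but not Z-Arg-Arg-AMC. Expect about a third of the activity to survive 100 µM E-64, for unknown reasons. The mutant is also unstable, probably through self-digestion, although a contaminating protease could be responsible. It shows no labeling with the probe DCG-04, which may reflect protein loss rather than failure to bind.

E-64 inhibition and DCG-04 labeling remain valid tests for the naturally active TrCB1.1 and TrCB1.4. Resistance is not established in other restored paralogs, so compare those with their inactive parents too, and measure inhibition separately.

Process mutant and parent identically, and include a pepsin-only mock. Choose the activation time from a time course, sampling early, because restored TrCB1.6 peaks within five minutes. Use immobilized pepsin at 1 U per 3.3 µg protein, pH 4 and room temperature, and stop with 10 µM pepstatin A. Brief activation is not known to cure the instability. Check whether activity fades on standing, and if so, first try assaying immediately.

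One workable assay uses 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT for 30 minutes. Scan a pH range around 6, the optimum for restored TrCB1.6. Titrate E-64 from 0.01 to 100 µM against 30 nM enzyme with a 15-minute preincubation, holding the vehicle control equally long so that decay is not mistaken for inhibition.

If E-64 abolishes the mutant's activity and the parent is inactive, the usual criterion works. To check a resistant fraction for contaminants of other protease classes, keep E-64 present and preincubate both preparations with iodoacetamide in excess over DTT and, separately, with a mix of serine, metallo and aspartic protease inhibitors. Confirm that the mix spares an active cathepsin B. Further inhibition by iodoacetamide but not the mix supports a resistant cysteine enzyme. Purify a fresh batch if the mix inhibits, neither treatment inhibits or the parent is active.

Judge rescue against the matched inactive parent. Call activity restored when the mutant cleaves substrate while parent and mock stay at background, without requiring normal E-64 sensitivity or probe labeling.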